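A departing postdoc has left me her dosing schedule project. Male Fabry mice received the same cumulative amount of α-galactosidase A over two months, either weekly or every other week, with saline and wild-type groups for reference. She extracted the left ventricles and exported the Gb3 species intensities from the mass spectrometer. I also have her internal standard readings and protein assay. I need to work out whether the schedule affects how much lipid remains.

The standard move is to add all the Gb3 species together, and its weakness is that any pool unresponsive to treatment gets added too, making the schedules look closer than they are. That happens in Fabry mouse kidney because its mono- and di-hydroxylated Gb3 hardly changes with infused enzyme. With kidney, I would judge the schedules on non-hydroxylated Gb3 and list the other classes separately.

My samples are ventricles. Mouse heart does not carry that hydroxylated pool, so I have no reason to change the endpoint. I will use the ordinary total.

First, I will match each file to its animal and confirm that the same species were integrated throughout, from around C16 to C26 with their unsaturated partners. I will inspect blanks and weak peaks, and flag anything too low to quantify.

Second, I will convert each intensity to an amount using the internal standard and divide by the protein extracted. Adding these values gives one number for each mouse. Any repeat injections get averaged, since the animal is my experimental unit.

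Third, I will plot all four groups and calculate 100 × treated/saline for each schedule. The wild-type hearts will show me where baseline lies.

Fourth, I will log the totals, subtract the mean for alternate-week dosing from the mean for weekly dosing, and calculate a 95% confidence interval. Exponentiating gives the geometric mean ratio and its limits. A value under one means that weekly dosing left less Gb3, while a wide interval spanning one leaves the question open.

Finally, I will check her records for the time between last infusion and collection, since a mismatch could affect the interpretation. If both schedules sit at baseline, I will propose a smaller cumulative dose to separate them. If they do not, I can write up the comparison of totals as it stands.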